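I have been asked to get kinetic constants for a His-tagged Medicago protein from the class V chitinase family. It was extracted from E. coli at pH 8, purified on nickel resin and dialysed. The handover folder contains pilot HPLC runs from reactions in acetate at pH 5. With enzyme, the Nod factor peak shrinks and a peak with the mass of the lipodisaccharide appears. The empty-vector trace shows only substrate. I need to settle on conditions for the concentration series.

Do I need to change the preparation? Routine purification and a pH 5 assay can make a chitinase appear inactive on Nod factors even while it digests chitin oligomers. Faced with that, I would extract at pH 7.5, add glycerol and neutralise straight after elution, and assay fresh at pH 7. But this preparation already makes the lipodisaccharide, so there is no negative result to question.

I will keep the existing conditions, hold conversion below 25%, fit v = Vmax[S]/(Km + [S]) and calculate kcat = Vmax/[E], using three independent purifications.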